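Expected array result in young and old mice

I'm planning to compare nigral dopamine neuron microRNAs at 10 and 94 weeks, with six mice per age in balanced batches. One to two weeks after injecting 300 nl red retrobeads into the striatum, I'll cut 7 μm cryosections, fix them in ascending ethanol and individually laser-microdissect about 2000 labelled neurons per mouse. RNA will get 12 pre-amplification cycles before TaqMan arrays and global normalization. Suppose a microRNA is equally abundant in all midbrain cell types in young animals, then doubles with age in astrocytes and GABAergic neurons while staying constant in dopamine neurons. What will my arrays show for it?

Your arrays should show essentially no age difference for that microRNA, with an old-to-young ratio close to 1 and at most a slight upward drift.

Retrobeads from the striatum mark nigral projection neurons that are overwhelmingly dopaminergic, and cutting them out individually excludes most neighbouring cells. A 7 μm section is also thinner than a dopamine neuron's cell body, so little other tissue lies above or below each profile.

Some astrocyte processes and GABAergic terminals will still come along, so could their doubling show through? Because the microRNA starts out equally abundant everywhere, they contribute only in proportion to their share of the captured RNA. If that share is roughly 5–10%, doubling it gives a 1.05- to 1.10-fold rise, or about 0.07–0.14 cycles. That is well below the usual variation among six mice after pre-amplification. Even a 1.5-fold rise would need half of your RNA to come from those cells.

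Pre-amplification treats both ages alike, and one microRNA will barely move the global mean, so the readout will reflect its constant level in dopamine neurons.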